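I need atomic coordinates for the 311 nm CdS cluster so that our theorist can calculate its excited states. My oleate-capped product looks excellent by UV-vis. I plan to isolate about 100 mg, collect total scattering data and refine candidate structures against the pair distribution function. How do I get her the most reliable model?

Ordinarily you would wash that product and fit its pattern, but purifying oleate clusters can generate quantum dots, pushing the refinement toward an oversized core. Her calculations would inherit the error.

Start again with phenylacetic acid in the cadmium precursor. Dry without heating, and keep the powder cool in storage and in the beam, because around 50 °C it can become the 322 nm isomer. The ligand advice has mixed support across labs, so refine only after confirming that workup and measurement left the peak unmoved, with no absorption emerging to its red.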